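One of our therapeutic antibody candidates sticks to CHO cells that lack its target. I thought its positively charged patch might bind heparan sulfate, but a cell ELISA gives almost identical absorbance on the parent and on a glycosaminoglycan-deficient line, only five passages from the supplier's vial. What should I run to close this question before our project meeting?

Most people would add replicates, but those would reuse the same unverified culture. Even at passage five, your mutant could consist mainly of cells making heparan sulfate, and an ELISA would hide them.

On the day you repeat binding, stain both lines with anti-heparan sulfate antibody 10E4 and inspect live cells by flow cytometry against secondary-only controls. Should the mutant contain positive cells, clone it at 0.5–1 cell per well and retest your candidate on negative and positive siblings. Tell the meeting that the question stays open until you have tested uniformly negative cells.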